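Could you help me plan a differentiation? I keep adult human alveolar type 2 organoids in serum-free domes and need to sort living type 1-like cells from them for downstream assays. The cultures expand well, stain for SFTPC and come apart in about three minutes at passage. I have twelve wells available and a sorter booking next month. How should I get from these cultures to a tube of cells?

Sorted-cell data come only from cells that survive dissociation, so choose the medium for live recovery. The standard recipe, LATS inhibition with Wnt activators and growth factors removed, can produce unhealthy adult organoids that resist coming apart intact. Removal is unnecessary for AGER induction. Keep your expansion medium complete and supplement it with a LATS inhibitor for a week, starting at 10 µM TRULI. Digestion may still take half an hour in warm TrypLE, with pipetting and inspection every four minutes. Expect a mixed, mostly transitional product. Survival gains remain unmeasured, so check live yield and AGER sorting on spare domes.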